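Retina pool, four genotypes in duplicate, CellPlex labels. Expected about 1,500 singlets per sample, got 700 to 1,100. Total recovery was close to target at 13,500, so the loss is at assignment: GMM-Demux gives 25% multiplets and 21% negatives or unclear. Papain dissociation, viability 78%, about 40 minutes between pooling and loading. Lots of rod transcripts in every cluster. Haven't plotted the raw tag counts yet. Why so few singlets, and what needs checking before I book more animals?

I suspect tag background from damaged rods. Your viability and widespread rod transcripts suggest debris, and 40 minutes pooled allows lipid tags to exchange. Expect only about 10% multiplets at this recovery on Next GEM.

Plot raw tag counts pairwise and by cell type first. Smearing and tag-rich empty droplets indicate background, uniformly low counts suggest weak labeling or shallow sequencing, and two strong tags with extra RNA suggest clumps. Clean separation implicates the caller. GMM-Demux can overcall multiplets at thousands of tag counts per cell, so if yours are that deep, downsample and see whether multiplets fall, though that wouldn't explain the negatives. Remove debris barcodes and try deMULTIplex2, checking that multiplets land near 10% and whether losses differ by genotype, as you may recover enough already.

Otherwise, pilot on spare retina with shorter papain digestion, DNase and gentler trituration. Sort live singlets after labeling, keep everything cold and load immediately after pooling. If separation remains poor, use separate lanes.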